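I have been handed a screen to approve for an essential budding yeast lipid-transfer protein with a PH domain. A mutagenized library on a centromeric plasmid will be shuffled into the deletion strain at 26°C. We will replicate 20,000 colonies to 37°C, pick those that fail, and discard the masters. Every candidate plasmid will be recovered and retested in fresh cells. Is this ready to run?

Stray chromosomal mutations would be the standard objection, but retesting in fresh cells deals with them. My concern is that one extreme condition is standing in for all the milder ones. Cells counteract stress, sometimes well enough that a defect seen at moderate levels vanishes at higher ones. If heated membranes suit a weakened version of our protein, we would throw that allele away with the masters and never know.

I can only suspect this for our gene. It does occur with full-length boi1 mutants in cells lacking BOI2, which fail at 35°C but grow at 37°C, possibly thanks to a rise in PI(4,5)P2.

I will approve the plan with added replicas at 35°C, and at 33°C if there is room, all on measured shelves. The plasmid stays, as the BOI1 alleles are obtained that way and integration has given none. We will score at two days, keep colonies failing at any warm temperature, and choose each allele's working temperature from a full dilution profile.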